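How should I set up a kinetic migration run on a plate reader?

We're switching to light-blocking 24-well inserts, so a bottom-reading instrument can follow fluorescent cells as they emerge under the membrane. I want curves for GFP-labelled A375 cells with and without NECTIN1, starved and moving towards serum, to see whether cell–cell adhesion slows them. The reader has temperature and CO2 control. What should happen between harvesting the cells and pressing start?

Best answer: The cells should spend half a day packed together on the insert. It is tempting to add them over serum and record at once, but A375 controls treated that way migrate about as much as NECTIN1 knockouts. Sparse controls do too. Continuous reading won't recover a difference that the seeding has removed.

Use 8 µm pores and 40,000 cells for a 6.5 mm membrane, or about 1,200 cells per square millimetre. Incubate for 12 hours with serum-free medium in both compartments. Check the formulation of your imaging medium, because insulin and IGF1 suppress junction formation in these cells and must be left out.

At the end of that wait, sacrifice a few inserts to verify control viability and junction staining and to see how many cells are already through. Move the others into wells with serum and read immediately, which gives each insert a baseline that includes its early crossers. Record for 6 hours, expecting less migration from the controls. Subtract the baselines, convert fluorescence to cell number for each line, and compare those curves.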